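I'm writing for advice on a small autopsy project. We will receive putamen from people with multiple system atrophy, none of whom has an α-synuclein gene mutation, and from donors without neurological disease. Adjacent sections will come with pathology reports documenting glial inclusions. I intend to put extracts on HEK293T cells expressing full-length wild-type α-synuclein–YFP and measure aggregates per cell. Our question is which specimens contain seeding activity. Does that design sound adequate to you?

A quick verdict that matched reporters can't be trusted would be wrong here, and would cost you tissue and time on cell lines you don't need. The well-defined failure concerns mice that express E46K α-synuclein and are inoculated with E46K fibrils. Their brain seeds go undetected in E46K cells, and a full-length E46K,A53T reporter is needed to reveal them.

Your donors have multiple system atrophy and make wild-type protein. Those seeds propagate readily in wild-type reporter cells, so there is no reason to introduce A53T.

Precipitate patient and control extracts with phosphotungstic acid, add them to your cells, and measure total aggregate fluorescence per cell after four days. Use the unaffected donors to define background. A specimen with documented inclusions gives you the ordinary positive control, showing that the extraction and cells are working in your hands. If an occasional specimen is negative, check it by staining for phosphorylated α-synuclein and blotting its insoluble pellet for total α-synuclein.

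Your design is adequate, so proceed with the wild-type line.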